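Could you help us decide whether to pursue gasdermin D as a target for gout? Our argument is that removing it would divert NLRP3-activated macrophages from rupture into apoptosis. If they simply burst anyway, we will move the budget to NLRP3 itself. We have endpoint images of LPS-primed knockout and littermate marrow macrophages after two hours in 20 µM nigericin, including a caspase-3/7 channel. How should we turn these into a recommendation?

Please hold the decision until you have imaged with ATP. Under nigericin, knockouts can appear swollen and necrotic although apoptotic caspases are active, probably from ionophore-driven osmotic stress. You could abandon your target because of the stimulus. Counting caspase-positive cells will not help, as pyroptosis activates that reporter too.

1. Give both genotypes 100 ng/mL LPS for three hours. One hour in, add the reporter and 0.1 µg/mL propidium iodide (PI).
2. Acquire a baseline, apply 5 mM ATP, and image at once and at intervals of a few minutes. Include NLRP3-inhibited wells, and exclude reversible blebbing from death counts.
3. Measure how long each cell's reporter signal precedes PI, treating the littermate range as simultaneous.
4. Call a clear lead with shrinkage and fragmentation apoptosis. Call simultaneous onset with swelling primary lysis. List discordant cells separately.
5. Keep a nigericin arm to verify the discrepancy yourselves, since other groups' findings vary.

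Base your recommendation on the ATP classifications. Follow some wells past two hours and report secondary necrosis separately, because apoptotic cells that eventually leak also matter to your argument.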